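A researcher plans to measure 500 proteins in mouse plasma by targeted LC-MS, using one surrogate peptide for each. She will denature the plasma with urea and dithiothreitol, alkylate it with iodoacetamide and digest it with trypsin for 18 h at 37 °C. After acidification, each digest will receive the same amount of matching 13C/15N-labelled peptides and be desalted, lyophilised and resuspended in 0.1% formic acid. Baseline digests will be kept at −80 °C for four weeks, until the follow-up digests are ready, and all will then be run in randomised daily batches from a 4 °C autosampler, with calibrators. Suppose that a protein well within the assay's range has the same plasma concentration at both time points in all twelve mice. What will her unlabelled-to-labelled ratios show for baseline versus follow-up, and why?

The ratio changes only when something treats the native and labelled peptides differently, so the key point is when the standard is added. After that addition, the desalting sorbent can retain peptides, tube walls can adsorb them, and lyophilisation can leave some undissolved. Freezing, thawing and autosampler waits can allow oxidation or other slow changes. However, 13C/15N-labelled peptides behave essentially identically to their native partners, so both are lost in proportion, and they experience the same ion suppression. Losses would have to push the signal towards the quantification limit to matter, which is unlikely for a protein well within range after four weeks at −80 °C.

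Steps before the addition have no such protection. Warm urea generates cyanate, which carbamylates amino groups, iodoacetamide can modify residues besides cysteine, and an 18-hour digestion permits deamidation while still potentially leaving missed cleavages. These can lower the native peptide yield and bias the absolute concentration, but the same protocol imposes about the same bias at both times.

The remaining risk is that the two sets are prepared separately, so a difference in digestion or standard addition would follow time point despite randomised injection. With the same trypsin lot, fresh urea and frozen single-use standard aliquots, this should usually be comparable to ordinary assay variation, roughly 10–20% or less. A pooled plasma sample digested with each set would reveal it.

Baseline and follow-up ratios should therefore be essentially equal, giving a fold change near one across the twelve mice. Baseline peak areas may be somewhat lower, but the labelled peptide went through the same storage and its signal falls in step.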